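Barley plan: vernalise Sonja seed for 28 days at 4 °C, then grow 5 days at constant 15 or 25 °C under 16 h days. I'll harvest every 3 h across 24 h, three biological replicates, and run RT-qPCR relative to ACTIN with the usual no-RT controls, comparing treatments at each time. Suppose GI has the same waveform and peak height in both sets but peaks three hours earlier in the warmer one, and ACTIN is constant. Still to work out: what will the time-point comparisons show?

Let's draw two identical GI curves against hours since lights-on and slide the 25 °C curve three hours to the left. ACTIN is constant, so normalisation leaves their shapes alone. Our sampling interval is also three hours, which means each warm sample should equal the cool sample taken one harvest later.

Now we read vertically, as the time-point comparisons do. While GI is rising, the warm plants are further up the slope and read higher. Once it is falling, they are further down and read lower. The curves cross between their peaks, and in the trough they nearly coincide. As a rough illustration, if GI changes fourfold in three hours on a steep flank, we get a fourfold difference between treatments there, despite identical peak heights.

Could our choice of temperatures mislead us? Two points cannot tell us whether the phase moves steadily with temperature or changes mostly over part of the range. That would matter if we predicted behaviour at 20 or 30 °C, but it cannot alter the comparison between the two conditions we actually grew. We might also worry about missing a peak between harvests, but a shift of exactly one interval samples both curves at equivalent positions, so their observed maxima should match.

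We should therefore see GI higher at 25 °C on the rising limb, typically from morning into afternoon, and lower at 25 °C on the falling limb, typically in the evening and early night. Differences will be small near the crossover and trough, and the warm maximum will come one harvest earlier, with the same daily mean. We should report this as a three-hour phase advance under these conditions, since individual time points would misleadingly suggest induction or repression. Shifting the warm series three hours later should make the differences disappear within noise.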